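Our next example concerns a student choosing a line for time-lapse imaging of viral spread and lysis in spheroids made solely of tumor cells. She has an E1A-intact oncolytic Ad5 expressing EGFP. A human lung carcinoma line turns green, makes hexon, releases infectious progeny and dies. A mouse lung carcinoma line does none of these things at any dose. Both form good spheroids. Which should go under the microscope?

She should use the human line and leave the mouse line out. Her screen measured exactly the processes she intends to film.

Now, there is a setting where rejecting that mouse line would be premature. When you are selecting models for immune studies, a dark, surviving culture may hold an infection that stalled after E1A expression. Those cells can put more MHC I and CD80 on their surface, and their tumors may respond in an immunocompetent animal. There you would blot for E1A and keep any line that newly expresses it.

But look at what her spheroids contain. They are tumor cells alone, with no immune cells to act on such changes. Spread requires progeny, and a film of lysis requires cells that die. Even a strong E1A band in the mouse line would leave her choice the same.

So she proceeds in the ordinary way. She infects the human spheroids at a low dose, keeps mock spheroids beside them, adds a dead-cell dye, and follows fluorescence and death over several days.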